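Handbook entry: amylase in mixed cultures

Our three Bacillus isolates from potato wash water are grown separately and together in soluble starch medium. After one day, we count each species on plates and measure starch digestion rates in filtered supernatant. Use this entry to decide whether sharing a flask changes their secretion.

These readings come from accumulated enzyme, which can plateau as cells multiply. Per-cell scaling can therefore make a declining strain seem stimulated.

1. Confirm that supernatant rates add, because the prediction assumes this.
2. Grow every isolate alone across its monoculture and coculture densities, fixing time and starch, to reveal any plateau.
3. Fit activity against final density and sum the curves at coculture counts, to account for growth.
4. Subtract this from observed activity to estimate altered secretion, remembering calibration error.
5. Report the plain monoculture sum too, because it suffices when all remain on their plateaus.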